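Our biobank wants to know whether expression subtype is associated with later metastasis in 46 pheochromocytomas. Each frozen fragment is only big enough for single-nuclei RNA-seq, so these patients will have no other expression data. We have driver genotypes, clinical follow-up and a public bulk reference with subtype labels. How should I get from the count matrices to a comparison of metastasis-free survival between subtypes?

Most people would add up all nuclei per tumor, take the nearest bulk subtype and start plotting survival. That placement is generally right, but normal nuclei sometimes shift a tumor away from where its bulk profile would sit, which could put a patient in the wrong group. Summing only neoplastic nuclei can restore the placement. Experience with this differs between labs, so check every label both ways.

1. Find neoplastic nuclei with markers, backed by inferred copy number.
2. Build an all-nuclei sum and a neoplastic-only sum for each patient.
3. Quantile-normalize both sets to the reference, and correct platform offsets within each set, allowing for genotype.
4. Project them into the fixed reference UMAP and take calls from neighboring bulk samples.
5. Accept calls that agree. Where they conflict, inspect the normal cells and subtype markers, and record the subtype as uncertain, since you have no paired bulk to settle it.

Lock the labels before opening the outcomes. Run the main survival comparison on the agreed calls, then repeat it with the uncertain tumors under each candidate label.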